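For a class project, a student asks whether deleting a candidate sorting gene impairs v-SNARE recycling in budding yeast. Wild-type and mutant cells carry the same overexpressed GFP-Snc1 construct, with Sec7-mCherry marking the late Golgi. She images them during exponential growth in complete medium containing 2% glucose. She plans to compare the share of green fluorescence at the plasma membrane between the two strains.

Question 1: When would these reporters be misleading?

Answer: During acetate starvation, weakly expressed Snc1 becomes diffuse and peripheral Golgi proteins can detach. That situation calls for Snc2 and an integral membrane marker such as Drs2.

Question 2: Does that concern apply here?

Answer: No. Her cells are growing in glucose, where overexpressed GFP-Snc1 is a standard recycling reporter and Sec7 marks the late Golgi reliably.

Question 3: How should she proceed?

Answer: She should keep both reporters, subtract background, and compare surface-to-total fluorescence in cells with similar bud sizes. A lower ratio in the mutant would be consistent with impaired recycling.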